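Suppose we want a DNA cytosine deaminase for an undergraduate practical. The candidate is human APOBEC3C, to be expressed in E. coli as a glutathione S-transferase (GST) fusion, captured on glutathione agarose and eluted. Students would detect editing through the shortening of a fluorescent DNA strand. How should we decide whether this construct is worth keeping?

Hold back half of the freshly washed beads and assay them beside the released protein. The reason follows from how the signal arises.

The enzyme turns cytosine into uracil, uracil DNA glycosylase removes that base, and alkali breaks the strand. Therefore:

Fraction cut = short band intensity ÷ (short band intensity + full-length band intensity).

An eluate gives a signal only if the cells made active enzyme, enough activity reached the reaction, and detection worked. A zero cannot identify which condition failed. Beads let you test the protein before release.

This matters for GST-tagged APOBEC3H haplotype I from Sf9 insect cells, which edits DNA on glutathione beads, shows no detectable activity after elution, and fades even on beads at 4°C. Whether bacterial APOBEC3C behaves likewise is unsettled. If it does, testing only eluate would make you discard a working construct.

1. Elute the other half and equalize enzyme amounts using a stained gel. Improve recovery first if it is poor.
2. Put both into 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT, with the beads at 50%.
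3. Add 100 nM fluorescent single-stranded DNA whose only cytosine follows a thymine. Incubate both for two hours, initially trying 18 µL of sample plus 2 µL of 1 µM DNA at 37°C.
4. Apply the glycosylase and then mild alkali, and run a denaturing gel. Include a catalytically dead mutant for contamination and uracil-containing DNA for detection.

A student asks, "What actually stops the eluted APOBEC3H working, and would knowing change our plan?"

The cause is unknown, and might be as ordinary as too little protein or an inhibitory buffer. The plan stands either way, since it matches both amount and buffer. If neither sample cuts, troubleshoot the buffer, preparation and detection. If the eluate cuts, give it to the class under those conditions, and if only the beads do, give them fresh beads.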